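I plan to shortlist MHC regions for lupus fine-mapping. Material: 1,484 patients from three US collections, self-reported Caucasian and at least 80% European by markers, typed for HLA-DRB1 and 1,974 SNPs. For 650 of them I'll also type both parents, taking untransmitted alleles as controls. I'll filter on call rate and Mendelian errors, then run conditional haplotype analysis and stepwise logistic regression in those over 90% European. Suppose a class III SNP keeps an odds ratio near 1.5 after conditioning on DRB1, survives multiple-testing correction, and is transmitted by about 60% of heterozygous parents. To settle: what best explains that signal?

Three things could imitate an independent signal here. Ancestry is one, because MHC frequencies vary within Europe even among people who pass your 90% threshold. However, stratification cannot bias transmission from heterozygous parents, and 60:40 is just what a per-allele effect of 1.5 predicts.

The typing probes are another, since they can also bind duplicated sequence around C4, CYP21 and TNX. Undetected miscalls can produce apparent overtransmission, but enough to give 60% would usually also cause poor clusters, missing calls or Mendelian errors. That is unlikely for a uniquely mapping SNP that passes your filters.

Finally, the SNP could ride on a DRB1 risk haplotype, which would also cause overtransmission. Your conditioning addresses this, provided it includes both *03:01 and *15:01. Their effects are only roughly twofold or less, so occasional mistyping would not leave a residual odds ratio of 1.5.

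The best explanation is real lupus risk beyond DRB1, with the SNP most likely in linkage disequilibrium with the causal variant. Shortlist the region, inspect the cluster plot, and check transmission within DRB1 backgrounds. Let linkage disequilibrium set the boundaries, and include C4 copy number among the candidates it might tag.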